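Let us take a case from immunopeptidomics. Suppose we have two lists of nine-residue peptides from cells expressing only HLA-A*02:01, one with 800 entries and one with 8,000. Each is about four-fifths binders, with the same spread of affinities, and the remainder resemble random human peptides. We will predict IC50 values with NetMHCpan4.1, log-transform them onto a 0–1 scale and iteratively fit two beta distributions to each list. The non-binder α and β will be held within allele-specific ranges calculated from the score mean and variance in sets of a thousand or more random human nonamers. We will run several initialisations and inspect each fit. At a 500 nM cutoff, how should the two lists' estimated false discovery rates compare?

A peptide in either list has been loaded onto HLA-A*02:01 or carried along as a contaminant, then washed, eluted and identified. Weak binders may dissociate during the waits, but the stated compositions already reflect those losses. From then on, each peptide is only a sequence, and it receives the same score whether it has 799 companions or 7,999.

The reference constraints could distort the comparison if they depended on sample size. However, α and β are calculated from the mean and variance, which do not systematically change with the number of peptides sampled. A thousand or more random nonamers estimate these reasonably well, and any mismatch in shape would affect both lists similarly.

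The smaller list contains only about 160 non-binders, against 1,600, so its fitted contaminant weight is less precise. With well-separated components and constrained shapes, this should add scatter but little bias.

The two estimated false discovery rates should therefore be about the same, with roughly threefold greater sampling uncertainty for the 800-entry list. As a rough illustration, if 3% of non-binders and 90% of binders pass 500 nM, both rates are 0.006/(0.006 + 0.72), or about 0.8%, far below the 20% contamination of the unfiltered lists.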